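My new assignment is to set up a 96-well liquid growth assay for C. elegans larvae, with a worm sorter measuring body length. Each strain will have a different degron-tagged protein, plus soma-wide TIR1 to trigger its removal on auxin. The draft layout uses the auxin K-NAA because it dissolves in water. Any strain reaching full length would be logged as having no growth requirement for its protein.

The negatives are what worry me. On plates, larvae with somatic TIR1 and tagged NHR-25 mostly arrest on 4 mM IAA, the natural auxin, whereas none do on 4 mM K-NAA. I can't assume that holds in liquid, but a similar gap would make my sorter pass over real requirements. Simply switching won't do, because neither auxin always wins.

I'll give every strain, including the TIR1-only parent, four treatments: IAA, matched ethanol, K-NAA at the same concentration and medium alone. I'll repeat disagreements in fresh medium and log each auxin separately.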